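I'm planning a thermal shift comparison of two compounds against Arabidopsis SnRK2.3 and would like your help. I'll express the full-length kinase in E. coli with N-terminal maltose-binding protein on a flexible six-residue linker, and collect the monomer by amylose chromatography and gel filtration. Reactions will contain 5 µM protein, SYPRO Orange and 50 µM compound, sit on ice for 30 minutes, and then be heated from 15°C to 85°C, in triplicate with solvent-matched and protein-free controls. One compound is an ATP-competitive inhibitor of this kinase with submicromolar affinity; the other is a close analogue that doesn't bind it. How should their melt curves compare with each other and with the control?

The straightforward expectation is that the inhibitor moves the kinase's melting transition to a higher temperature, while the analogue's curve overlays the solvent control. A ligand that binds the folded kinase stabilises it against unfolding. At 50 µM compound and 5 µM protein, a submicromolar inhibitor will occupy nearly every site, with about 45 µM left free and no ATP to compete with it.

What could undo this is the maltose-binding protein, which is about as large as the kinase and also binds SYPRO Orange when it unfolds. To hide the shift, it would have to melt over the same range as the kinase, or be coupled to it so tightly that the two unfolded as one unit.

Neither is likely here. MBP is a stable, independently folding protein that melts at roughly 55 to 65°C, whereas kinase domains like this typically melt at roughly 35 to 50°C. The flexible linker lets the two unfold largely separately, and gel filtration removes soluble aggregates that the tag might have carried along. The tag could nudge the kinase's absolute melting temperature, but every well contains the same fusion, so that offset is shared across your comparison.

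The straightforward expectation therefore holds. The control should show an earlier kinase transition and a later MBP transition, best read as separate peaks in the first derivative. The inhibitor should raise the first by several degrees, though affinity alone doesn't fix the exact amount, and leave the MBP peak essentially where it was. The analogue should match the control at both transitions, within replicate scatter, and the protein-free wells should stay low and featureless.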